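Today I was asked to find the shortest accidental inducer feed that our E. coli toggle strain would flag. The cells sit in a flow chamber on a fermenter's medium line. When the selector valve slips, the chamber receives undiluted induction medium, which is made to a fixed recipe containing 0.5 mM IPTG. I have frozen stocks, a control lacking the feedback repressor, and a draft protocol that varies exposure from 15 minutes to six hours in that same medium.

I should run the time series as drafted, at 0.5 mM alone. A single concentration misleads when someone wants the fastest a toggle can switch and is free to add more inducer, because the customary dose may be much too weak for short pulses. Here a valve slip always delivers the same medium, and the protocol already uses it. Faster switching at 5 mM would describe an event these cells will never meet.

I'll agree with the operators on what fraction of on cells counts as a flag. After each exposure I'll wash twice, allow several doublings without IPTG, and count cells brighter than the uninduced threshold. The control without feedback should be dark by then, showing that leftover inducer and reporter have cleared.

The shortest exposure that reaches the agreed fraction is my answer, once I've added a few times around it. I'll also check that the signal lasts in the chamber until the next inspection. My report will give that duration for 0.5 mM, with the fraction switched and the time since washout.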